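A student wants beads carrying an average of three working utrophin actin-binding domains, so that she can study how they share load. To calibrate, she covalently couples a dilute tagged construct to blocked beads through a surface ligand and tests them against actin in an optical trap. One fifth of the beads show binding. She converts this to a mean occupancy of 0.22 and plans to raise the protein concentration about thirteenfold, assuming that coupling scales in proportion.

**Question 1. Why might her beads end up with too few molecules?**

Her calibration includes any bead that bound even once. Some may have carried protein merely adsorbed to the blocker, which load probably strips away. Those molecules cannot serve in a lasting team, yet they raise her estimate of occupancy.

**Question 2. What should she do before scaling up?**

She should run ligand-free beads through the whole procedure with the complete utrophin construct, since the size of the effect cannot be assumed. With enough contact time for rebinding, she should accept only beads giving at least two loaded events. Beads that bind once remain in the denominator, are reported separately and supply no lifetimes. If ligand-free beads meet the criterion, she needs better washing or a stricter threshold.

**Question 3. Suppose half her binders never bind again. What changes?**

The active fraction f becomes 0.1, so occupancy, −ln(1 − f), is about 0.105. Her planned increase would give only about 1.4 anchored molecules per bead. Reaching three would take nearly thirtyfold more protein, with the ligand-free control repeated at that concentration.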